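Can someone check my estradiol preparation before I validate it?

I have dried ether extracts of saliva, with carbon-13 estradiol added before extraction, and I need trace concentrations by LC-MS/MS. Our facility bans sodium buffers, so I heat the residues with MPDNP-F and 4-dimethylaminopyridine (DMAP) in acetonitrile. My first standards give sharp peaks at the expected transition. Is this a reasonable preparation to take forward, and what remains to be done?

Best answer: Peaks like yours arise when a base helps estradiol's phenol react with a tag that responds well in electrospray. Their size depends on how much derivative forms and how efficiently it is detected.

DMAP limits the first of these when the tag is a sulfonyl chloride. Relative to carbonate buffer, expect it to lose more than half the product with pyridine-3-sulfonyl chloride and around a third with dansyl chloride. Those reagents call for quinuclidine in acetonitrile, which performs about as well as the buffer.

Your tag, however, is MPDNP-F, an activated aryl fluoride. It reacts by aromatic substitution, and DMAP promotes that reaction with estradiol. Keep your base and validate as usual.

1. Spike pooled saliva with known estradiol, add the internal standard, and extract and dry it as you do the samples.
2. Add MPDNP-F and DMAP as you do now. Vary the base concentration and heating time across replicates, and settle where the absolute product area levels off.
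3. Measure leftover estradiol if you need to know that conversion is complete, because a level response cannot establish that.
4. Infuse the preformed derivative after the column while injecting a reaction blank. A dip at the derivative's retention time indicates ion suppression, in which case you should adjust the separation.
5. Send the early eluate containing DMAP to waste.
6. Prepare calibrators by the same procedure and fit the ratio of analyte area to internal standard area against concentration. For a linear fit, each unknown equals (ratio − intercept)/slope.
7. Establish the quantification limit in saliva from the precision and accuracy of low spikes, allowing for endogenous estradiol. Include blanks and quality controls in every batch.

If that limit lies below the concentrations you need to report, go ahead and run your extracts.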